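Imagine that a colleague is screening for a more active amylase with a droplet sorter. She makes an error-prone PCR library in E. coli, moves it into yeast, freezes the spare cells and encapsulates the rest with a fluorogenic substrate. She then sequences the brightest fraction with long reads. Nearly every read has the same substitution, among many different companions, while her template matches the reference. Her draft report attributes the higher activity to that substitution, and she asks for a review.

A mutation's frequency after sorting reflects its frequency beforehand as well as any benefit it brings. Error-prone libraries can begin with one mutation in most clones, so even a change seen on many backgrounds may add little activity. Neither the template sequence nor deeper reading of the bright fraction supplies the missing starting frequency.

She should plate the spare unsorted cells and sequence about four colonies at random. If these also have the substitution, she should describe it as probable background and concentrate on the companion mutations, starting with different ones that cluster and are chemically alike. If they don't, it remains a contender, and a larger unsorted sample can show whether it was enriched.

The attribution itself requires a single mutant, made in the sequence-verified amylase and assayed beside that parent. The same goes for any companion, and one that fails alone should be tried again in a parent with the shared substitution. She should rewrite the report around the changes that raise activity over their matching parent.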